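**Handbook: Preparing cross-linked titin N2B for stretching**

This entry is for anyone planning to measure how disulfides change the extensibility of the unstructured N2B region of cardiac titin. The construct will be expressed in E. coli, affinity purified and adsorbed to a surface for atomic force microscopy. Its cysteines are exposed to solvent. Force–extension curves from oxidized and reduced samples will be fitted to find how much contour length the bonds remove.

Use hydrogen peroxide alone. Copper is added when oxidizing folded titin I65–I70, whose buried cysteines form few bonds with peroxide by itself. The N2B cysteines are open to the solution, and ordinary peroxide oxidation is an established method for them.

1. **Exchange the purified protein into buffer without reductant.** Leftover reducing agent consumes peroxide and reopens the bonds you are trying to make.

2. **Set aside a reference portion and keep it reduced.** It provides the full contour length against which shortening will be judged. Exposed thiols can oxidize in air, so add reductant to this portion only.

3. **Give the remainder the standard peroxide incubation, keeping the protein dilute.** Dilution favors bonds within one chain over links between chains. Leave copper out, as it would add a risk of protein damage to a reaction that does not need it.

4. **Do not follow with TCEP.** Protocols for folded domains sometimes use it to free terminal cysteines for gold attachment. Here it would also remove the exposed disulfides that you want to measure.

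5. **Run size exclusion and collect the monomer.** This removes peroxide and separates out linked chains and aggregates, which would confuse the length measurements. Make sure the running buffer has no reductant in it.

6. **Check the product.** An intact mass can reveal unwanted oxidation elsewhere in the protein. A nonreducing gel shows whether dimers remain.

7. **Stretch both samples with the same settings.** Fit single-molecule curves to the worm-like chain model and compare the contour length distributions. A disulfide takes the loop between its cysteines out of the stretched path, so bonded molecules appear shorter.

Different pairings enclose different lengths of chain, so report the whole distribution along with its average. Proceed with the peroxide-treated monomer as the oxidized sample.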